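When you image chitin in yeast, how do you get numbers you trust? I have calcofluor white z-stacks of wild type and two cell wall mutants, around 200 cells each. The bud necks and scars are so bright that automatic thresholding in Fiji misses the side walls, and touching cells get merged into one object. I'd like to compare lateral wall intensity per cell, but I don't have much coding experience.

I'd find the cell outlines first, then measure the wall separately. Cellpose's graphical interface separates touching cells without coding. Import its outlines into Fiji as ROIs and check them by eye.

At each mother cell's equatorial slice, convert the outline with Area to Line, set the width to about three pixels and take the median of its intensity profile on the raw image, minus background. The median largely ignores necks and scars. If segmentation struggles, hand-trace scar-free wall on 50 cells per strain with filenames blinded.

Keep staining and exposure identical, avoid saturation and skip walls touching neighbours. Compare three independent cultures per strain, treating each culture as one replicate. Mixing in fluorescently marked wild type gives a useful internal staining control.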